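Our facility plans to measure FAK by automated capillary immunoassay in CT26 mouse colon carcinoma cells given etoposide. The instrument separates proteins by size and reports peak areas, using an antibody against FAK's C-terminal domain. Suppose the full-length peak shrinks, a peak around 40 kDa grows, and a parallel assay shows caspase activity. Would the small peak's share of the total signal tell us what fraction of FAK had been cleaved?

Test whether the small peak appears in cells without FAK before treating its area as cleavage. The reason follows from what feeds each peak.

For full-length protein P and small protein S:

dP/dt = FAK synthesis − cleavage − other FAK loss

dS/dt = cleavage + separate synthesis − loss of S

P can fall and S can rise with cleavage at zero, so S/(S + P) need not measure cutting at all. Etoposide-treated CT26 cells do gain FRNK as active FAK falls. FRNK matches FAK's C-terminus but has its own transcript, and the antibody recognises it in a capillary just as on a blot. Caspase activity cannot separate the terms.

Setting P to zero does separate them, since cleavage must then be zero too. Knock out FAK while sparing the internal transcription unit, as exon 15 deletion does, and run treated and untreated samples. Any induced peak has another source. Identify it by RT-PCR for FRNK's unique noncoding exon, then by deleting the Frnk-specific noncoding region.

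Report the two areas separately, and map cuts only for a peak that requires FAK.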